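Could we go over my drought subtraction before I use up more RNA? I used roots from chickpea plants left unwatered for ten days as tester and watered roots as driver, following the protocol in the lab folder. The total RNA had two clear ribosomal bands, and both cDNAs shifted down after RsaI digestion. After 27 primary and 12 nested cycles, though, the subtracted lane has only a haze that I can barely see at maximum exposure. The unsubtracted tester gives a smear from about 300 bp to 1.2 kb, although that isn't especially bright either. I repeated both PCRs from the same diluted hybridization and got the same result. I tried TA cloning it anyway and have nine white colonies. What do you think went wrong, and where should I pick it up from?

My best bet is poor adapter ligation. The unsubtracted control should be bright after those cycles, and it never goes through hybridization, so the trouble probably lies in a shared step. Your RNA and digests sound fine, so work from the leftover cDNA.

1. Test the ligation first. Amplify each ligated tester with two actin primers that have no RsaI site between them, then with one actin primer plus the outer adapter primer. If the adapter product is over fourfold weaker, clean up the digested tester and religate overnight at 16 °C with fresh ligase, ATP-containing buffer and adapters.
2. If both products are weak, suspect cDNA loss during cleanup. Quantify by fluorometry, aiming for about 300 ng/µl driver. If you are short, make more from poly(A) RNA or by template-switching amplification.
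3. If both are strong, suspect the PCR. The adapters need filling in at 75 °C for five minutes before any denaturation, which a heat-activated polymerase cannot do. Use fresh primers and an enzyme active at that step, or try annealing 2 °C lower.

Once the control is bright, repeat the hybridizations if you religated or replaced the cDNA. Otherwise, reamplify the existing one, trying 30 primary cycles if needed. If only the subtracted lane stays faint, check that your first hybridization is about 8 hours, since a much longer one can stall annealing in the second unless you add extra PEG. Keep the nine colonies, but they are too few to tell you whether subtraction worked.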